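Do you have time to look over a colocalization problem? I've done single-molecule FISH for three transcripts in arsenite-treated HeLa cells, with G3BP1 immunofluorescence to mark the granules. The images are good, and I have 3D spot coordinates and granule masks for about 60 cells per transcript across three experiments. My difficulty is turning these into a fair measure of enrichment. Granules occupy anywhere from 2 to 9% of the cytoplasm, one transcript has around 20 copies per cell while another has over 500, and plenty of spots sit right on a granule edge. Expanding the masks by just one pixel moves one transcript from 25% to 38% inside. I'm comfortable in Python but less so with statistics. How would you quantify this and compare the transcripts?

I'd compare each cell's observed fraction of spots in granules with the fraction expected by chance, then show that the transcript ranking survives moving the boundary.

- Calculate the expected fraction as granule volume divided by cytoplasmic volume, in 3D and excluding the nucleus. Segment every image by the same rule, blind to the FISH channel.

- Express enrichment as an odds ratio: inside/outside spot counts divided by inside/outside volumes. With 25% of spots in 5% of the volume, that is 6.3 times the cytosolic concentration. Report the raw percentage too.

- Check channel registration with multicolour beads, since a one pixel offset could matter here. Then keep your original mask for the main result and repeat with one pixel of erosion and dilation, recalculating volumes each time. Small granules gain a lot of volume on dilation, so your jump to 38% may change enrichment less than you expect.

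- Plot spot density against signed distance from the granule surface, using scipy.ndimage.distance_transform_edt with your voxel spacing, inside and outside the mask. Normalise to random cytoplasmic points from the same cell. A peak at the edge suggests surface association, which a simple inside count hides.

- Retain the counts when combining cells, because 5 of 20 is much less certain than 125 of 500. For each transcript in each experiment, fit an intercept-only binomial GLM in statsmodels, with the logit of each cell's volume fraction as an offset. The intercept is your log enrichment, and cells with no spots inside can stay in.

Compare those nine estimates by ANOVA with transcript and experiment as factors, followed by Holm-corrected pairwise contrasts. Your n is three, so emphasise effect sizes and confidence intervals, and plot cells faintly behind the experiment estimates. A beta-binomial mixed model in Bambi is better if you want cell-level covariates.

Finally, check spot intensities for the abundant transcript. Brighter spots inside granules suggest merged molecules, so estimate their number by dividing integrated intensity by the single-molecule median.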